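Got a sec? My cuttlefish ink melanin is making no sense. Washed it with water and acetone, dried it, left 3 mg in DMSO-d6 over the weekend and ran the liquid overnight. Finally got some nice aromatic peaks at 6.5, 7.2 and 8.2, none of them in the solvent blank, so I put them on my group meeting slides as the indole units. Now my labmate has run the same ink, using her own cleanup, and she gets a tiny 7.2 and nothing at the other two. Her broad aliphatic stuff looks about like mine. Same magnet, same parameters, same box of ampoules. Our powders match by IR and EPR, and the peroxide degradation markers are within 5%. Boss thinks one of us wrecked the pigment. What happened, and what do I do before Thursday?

Almost certainly neither of you wrecked the pigment. Matching IR, EPR and degradation markers say the bulk melanin is the same, and your three peaks are most likely small molecules that her cleanup removed or yours introduced. Cuttlefish melanin barely dissolves in DMSO, so loosely held compounds can dominate a first extract even after washing, and a few micrograms can show up overnight. The polymer's indole units would give very broad humps at best.

Leftover ink metabolites are my first guess, followed by contamination from your acetone or plasticware. Formic acid could explain 8.2, for example. Small pigment precursors or fragments are possible too, but three shifts can't establish that.

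Before Thursday, I'd do the following:

1. Take the indole assignment off the slides and label the peaks as unassigned DMSO extractables.
2. Overlay both spectra and compare protocols, including soak time, since a weekend extracts more than an hour. Lines only a few hertz wide point to small molecules. If 7.2 is three equal lines about 51 Hz apart, it's ammonium.
3. Start a blank today, taking the same water, acetone, tubes and drying steps through without ink. Your solvent blank only cleared the DMSO and NMR tube, so any new peaks here come from the workup.
4. If you kept the weekend's solid, stir it very slowly in fresh DMSO-d6 for 48 hours, centrifuge and run the clear liquid identically. Loosely held compounds should fade, though it may take further rounds after Thursday. Peaks that persist may belong to the pigment, but that isn't proof.
5. Put some of your powder through her cleanup, then compare it with your original using the same mass, soak time and scans. If the peaks drop while the IR stays the same, they were removable extras.
6. Before assigning anything, run water-suppressed DOSY on your existing tube. Much faster diffusion than the broad signals would confirm small molecules, and spiking with a suspect can identify one.

If you only get one overnight slot, use it on the second extract, or on the rewashed powder if the solid is gone. Even without new data, you can show both spectra beside the IR, EPR and marker results, and tell your boss that the pigments match but the trace extractables differ. To see the indole units themselves, plan on solid-state carbon-13 CP/MAS, which typically takes 30 to 100 mg.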